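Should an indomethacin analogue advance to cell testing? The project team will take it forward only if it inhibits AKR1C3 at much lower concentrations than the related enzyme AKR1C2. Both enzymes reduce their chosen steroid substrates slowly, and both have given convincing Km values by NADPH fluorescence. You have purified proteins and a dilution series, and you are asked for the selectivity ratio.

**1. Most people would divide two fluorescence IC50s. Why might that mislead?**

The Km measurements never tested the inhibitor's optical effects. Indomethacin dims NADPH, and its analogue may too. With turnover slow and inhibited, enzyme-free wells can lose signal faster than complete ones. The resulting negative rates corrupt either IC50 and hence the ratio. This is not established for every analogue, so inspect the matched blanks.

**2. Would dose-by-dose NADPH calibration or extra enzyme rescue it?**

Calibration multiplies a negative rate by a positive factor, leaving it negative. Extra enzyme offers little room once its concentration nears the IC50.

**3. What should the decision rest on?**

It should rest on product, which starts from essentially zero. For each enzyme, use a single-product substrate at the same fraction of Km, slightly below it. Terminate triplicate incubations with cold acetonitrile during linear turnover, add internal standard, extract, derivatise and run calibrated GC-MS. Check that blanks lack product and normalise to solvent controls. Fit percent activity = 100/[1 + ([I]/IC50)^h], allowing the slope h to vary, then report IC50(AKR1C2)/IC50(AKR1C3).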